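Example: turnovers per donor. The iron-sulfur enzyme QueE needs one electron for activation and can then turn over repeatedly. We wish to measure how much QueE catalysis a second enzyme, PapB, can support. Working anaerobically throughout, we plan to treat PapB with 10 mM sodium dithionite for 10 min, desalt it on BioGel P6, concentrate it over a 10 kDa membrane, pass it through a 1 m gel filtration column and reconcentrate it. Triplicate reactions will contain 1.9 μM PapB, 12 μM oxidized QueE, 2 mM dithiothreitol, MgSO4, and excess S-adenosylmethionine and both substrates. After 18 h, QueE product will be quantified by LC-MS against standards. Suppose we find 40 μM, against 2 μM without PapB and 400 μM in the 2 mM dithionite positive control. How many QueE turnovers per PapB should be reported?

Your no-PapB control accounts for background from dithiothreitol and any already active QueE, but it would miss dithionite arriving with PapB. That deserves a check because each activated QueE turns over repeatedly, so even around 1 μM dithionite could rival the electrons supplied by 1.9 μM PapB.

Reaching that level from 10 mM takes a 10,000-fold reduction, and you would want another hundredfold or so to make it negligible. As rough estimates, the P6 column should remove 95 to 99% or more, and a 1 m gel filtration column should give at least another thousandfold, probably much more, since protein and salt elute far apart. The membranes do not concentrate free dithionite, and dilution into the assay lowers it further. Carryover should therefore be in the low nanomolar range or below, far too little to explain your signal.

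You might also wonder whether QueE capacity or substrate supply caps the yield. The positive control reaches ten times as much product, so neither is likely to be limiting. Nor is a yield above one product per PapB suspicious, since the electron only primes QueE.

You should report (40 − 2)/1.9, or about 20 QueE turnovers per PapB over 18 h. This is background-corrected product per PapB added. It does not count electron transfers or turnovers per activated QueE, since PapB has several clusters and the fraction of QueE activated is unknown.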